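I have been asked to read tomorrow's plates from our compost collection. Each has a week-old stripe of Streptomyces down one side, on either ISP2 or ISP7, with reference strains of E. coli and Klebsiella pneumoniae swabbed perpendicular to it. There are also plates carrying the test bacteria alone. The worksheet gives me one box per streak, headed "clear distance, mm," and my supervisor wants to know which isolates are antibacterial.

One box assumes that inhibition is strongest at the stripe and fades outward. What would I write if the bacteria touched the stripe but vanished halfway across? I would enter zero for an active isolate. That paradoxical pattern can occur with Klebsiella on ISP7, and its frequency elsewhere is unknown, so I need to follow every streak to its tip.

I'll start with the producer-free plates, checking that they match in medium and age and grew evenly. If they fade along the stroke, I must repeat with an evenly swabbed 0.5 McFarland suspension. Otherwise, their variation tells me how much thinning to ignore.

Then I'll add columns for where normal, impaired and missing growth begin and end, measured from the stripe's edge. End minus start gives each length, and I'll keep separate sums for bare and thinned stretches.

Wherever growth is better close in than farther out, I'll note whether it is confluent or scattered and book a repeat with fresh inoculum. I'll write "inactive under these conditions" only when the streak resembles its control all the way along.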